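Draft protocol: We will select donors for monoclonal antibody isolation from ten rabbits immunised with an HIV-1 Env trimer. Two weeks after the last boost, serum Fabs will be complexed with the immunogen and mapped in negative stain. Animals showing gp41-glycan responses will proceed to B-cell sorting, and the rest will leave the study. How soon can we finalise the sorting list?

Comments: The date hangs on an irreversible decision made from a single view of each mixture. Such screens can pass over real binders, probably those outnumbered by others. Here you could discard useful donors, because gp41-glycan antibodies can be invisible on the matched trimer and evident on a related one. Finalise the list only after these steps.

1. Obtain a stable, native-like trimer that the rabbits never received, which conserves the gp41 glycan sites and binds their sera.
2. Incubate 0.5–1 mg of every animal's Fab overnight with 15 µg of each trimer, separately.
3. Purify by size exclusion and image to similar particle counts, allowing time for twenty datasets.
4. Accept animals that are positive on either probe.
5. If donors are scarce, check the others with an epitope-mutant binding assay before releasing them.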